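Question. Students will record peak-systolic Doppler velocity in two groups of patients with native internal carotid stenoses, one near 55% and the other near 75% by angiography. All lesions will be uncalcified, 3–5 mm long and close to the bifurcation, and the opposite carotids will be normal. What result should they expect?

Model answer. Disease on the other side can raise velocity, but these patients have none. A subtler issue is that an indirect score is compared across cases that vary in another dimension, which could flatter one group if it also drives the score. Longer carotid stenoses can indeed show higher velocities for their area, and so seem too tight. That finding is unexplained and varies between laboratories, so it should be checked, by modelling velocity against length divided by area, when lesions reach about 7 mm.

Below that approximate cutoff, no length effect has been detected, and all these lesions are comfortably shorter. The ordinary reading applies. Students should compare velocities directly, without a length correction, and expect faster jets on average in the 75% group.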